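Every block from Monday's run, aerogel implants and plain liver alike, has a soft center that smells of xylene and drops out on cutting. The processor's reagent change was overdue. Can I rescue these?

Yes, most should be recoverable, provided they were properly fixed. The smell points to xylene left in the tissue, most likely from contaminated wax baths. Since the liver failed too, the aerogel is not to blame.

Stop cutting and replace the overdue reagents, including the waxes. Melt one liver block, blot it, and give it three changes of fresh wax at about 60°C, for 45 to 60 minutes each, under vacuum if possible. Re-embed and cut it. If the center is firm and the smell has gone, treat the rest the same way.

If it stays soft or looks white and opaque, exhausted alcohols probably left water behind, which more wax cannot fix. Melt it again, remove the wax in two or three changes of xylene, and give it three changes of fresh absolute ethanol, two of xylene and three of wax, about an hour each for 3 to 4 mm tissue. Slice anything thicker first.

Try one implant block before committing the others, as the pores may need longer in wax and extra solvent exposure can loosen the interface. Avoid the processor's cleaning cycle, which is harsh on tissue, and save any dropped centers for re-embedding with their own blocks. H&E usually comes through well, but recheck any immunostaining against a control, and warn anyone else who had tissue in Monday's run.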